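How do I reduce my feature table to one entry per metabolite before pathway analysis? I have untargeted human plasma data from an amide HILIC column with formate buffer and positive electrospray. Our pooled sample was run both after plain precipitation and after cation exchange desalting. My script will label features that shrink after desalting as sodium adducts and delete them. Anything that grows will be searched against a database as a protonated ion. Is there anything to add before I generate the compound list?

Change that rule first, because it can turn adducts into false metabolites. Peak area follows roughly recovery × ionization efficiency × adduct fraction. Removing over 90% of the sodium can enlarge [M+2Na−H]⁺ peaks of polar amino acids eluting after the sodium band, probably because suppression eases while sufficient sodium survives. Your script would keep those and catch mainly the adducts of early, less polar amino acids such as phenylalanine. It could also delete real choline and thiamine, which the cartridge retains.

Build the list this way.

1. Trace the sodium formate cluster at m/z 226.95 in both preparations to establish its position and the extent of removal.
2. Group features by retention time and peak shape. Relative to [M+H]⁺, look for [M+Na]⁺ at +21.982 and [M+2Na−H]⁺ at +43.964, and confirm important assignments with standards.
3. Compare absolute areas for each ion separately. Accept growth as compatible with an adduct for late polar amino acids. Expect losses at the front of the run and possibly no change around valine.
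4. Check that pattern on your system, since the evidence is slim and does not separate polarity from retention. Infuse labelled analytes after the column while injecting each extract and a solvent blank. Plot 100 × (extract signal / blank signal) − 100 for every ion. Negative stretches that become shallower after desalting indicate recovered ionization.
5. Run an extraction blank and flag cartridge contaminants, remembering that plasticizers may also suppress early peaks.
6. Choose one ion per group, usually the protonated one. For compounds you will quantify, test eight spiked levels and require five or more within ±15% of nominal. Sodium adducts can saturate.
7. Take strongly retained cations from the precipitated-only data, and check arginine for partial loss.

Only then send the grouped compounds to pathway analysis.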